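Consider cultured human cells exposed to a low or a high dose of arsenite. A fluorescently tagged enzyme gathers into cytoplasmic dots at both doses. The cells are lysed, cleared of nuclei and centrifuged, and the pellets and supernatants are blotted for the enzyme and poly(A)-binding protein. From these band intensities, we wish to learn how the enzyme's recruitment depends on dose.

Crosslink a parallel set of cells after stress and before lysis, using 1% formaldehyde for one hour on ice followed by 0.1 M glycine. Wash, fractionate, and reverse the links in sample buffer at 95°C for 20 minutes.

The reason follows from how a band arises. Let r be the fraction of enzyme recruited in cells, and s the fraction of that which survives preparation and sediments. Ignoring background, the pelleted fraction is r × s. A faint band can therefore mean little recruitment or poor survival. Mild stress can produce fragile associations, so s cannot be assumed equal across doses. Each protein also has its own s, so pelleted poly(A)-binding protein cannot calibrate the enzyme.

Fixation aims to raise s, but can add background. Therefore compare pellet-to-supernatant ratios with those of fixed untreated cells, and require a cytosolic control protein to remain soluble. Low-dose enrichment seen only with fixation suggests labile recruitment. The recipe rests on sparse yeast evidence, so vary the fixation time and check agreement with dot counts.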